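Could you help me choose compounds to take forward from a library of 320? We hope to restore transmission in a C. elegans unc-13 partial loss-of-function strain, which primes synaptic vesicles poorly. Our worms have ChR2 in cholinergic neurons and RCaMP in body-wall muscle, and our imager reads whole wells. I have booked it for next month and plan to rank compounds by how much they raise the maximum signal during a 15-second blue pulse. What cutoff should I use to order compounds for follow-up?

Change the recording before choosing a cutoff. Priming mutants can produce a wild-type calcium peak despite very little evoked release, probably because their muscle compensates by becoming more excitable. Your ranking may therefore have no deficit to rescue. The defect is more likely to appear as a signal that fades early, which takes about two minutes of stimulation to score.

1. Run a pilot with vehicle-treated mutant and wild type. Use about 1,000 worms per well and at least three independent replicates.
2. Take a baseline, then illuminate continuously for about 120 seconds. Expect pooled wild type to peak near 10% ΔF/F₀ within 20 seconds and then fall.
3. Remove the fluorescence offset caused by blue light. Worms grown without retinal should then read flat.
4. Scale every well to its own maximum, using N(t) = ΔF(t)/ΔF(peak).
5. Plot mutant minus wild type, and look for negative values beyond roughly 20–25 seconds.
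6. Define the index I as mean N(t) from 90 to 120 seconds. Shift that window to where the controls separate best relative to their scatter, then lock it. Measure the gap for your own allele, since the expected pattern rests on few alleles. Without a clear gap, do not start the screen.
7. Screen with both vehicle controls alongside, and calculate rescue = (I of treated mutant − I of vehicle mutant)/(I of vehicle wild type − I of vehicle mutant). Zero means no rescue, and one means wild-type performance.
8. Shortlist compounds that repeatedly move the index toward wild type by more than, for example, three standard deviations of the vehicle mutant wells.
9. Inspect each hit's peak height and time to peak. A feeble or delayed response can look well sustained once normalised.

This index and cutoff are untested, so validate them on fresh controls before spending the library. Use electrophysiology on the best hits to establish whether release itself has improved.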